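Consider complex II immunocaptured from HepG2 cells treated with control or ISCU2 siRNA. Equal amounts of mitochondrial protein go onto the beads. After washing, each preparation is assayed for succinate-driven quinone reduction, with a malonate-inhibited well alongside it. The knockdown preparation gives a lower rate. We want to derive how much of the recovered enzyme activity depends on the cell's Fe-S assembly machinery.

The usual approach compares knockdown with control, and its flaw appears when counting ⁵⁵Fe. There, counts = cluster iron + background iron. ISCU2 loss lowers the first term but can inflate the second through mitochondrial iron overload, making ligating-subunit depletion the better test.

Here we measure catalysis, so rate = enzyme rate + blank. Stray iron cannot supply malonate-sensitive turnover. Subtract each inhibited well and proceed normally: fraction lost = 1 − (net knockdown rate / net control rate).

Reports of iron carryover are mixed, so check lysate and control-bead counts if you later switch to radiolabeling.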